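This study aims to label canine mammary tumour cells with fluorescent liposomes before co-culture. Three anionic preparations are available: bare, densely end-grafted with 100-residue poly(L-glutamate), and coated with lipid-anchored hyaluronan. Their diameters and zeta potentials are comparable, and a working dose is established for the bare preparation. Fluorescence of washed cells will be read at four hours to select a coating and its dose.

The customary analysis uses one dose and assumes that an ineffective coating leaves binding at the bare level. A coating can also block existing binding, so a dim result could be mistaken for faulty dye loading.

We will therefore treat each coating separately. Dense poly(L-glutamate) grafts will be provisionally assigned one tenth of bare association, although the same polymer adsorbed over poly(L-arginine) can give about ten times the bare value. These estimates rest on a single ovarian cancer line and may not transfer to dog cells. Hyaluronan will receive no extra lipid budget before measurement, because anchoring it can increase uptake where CD44 is abundant.

Each coated preparation will be tested at 1, 3, 10 and 20 times the established dose, alongside bare liposomes at that dose and untreated cells. We will subtract untreated fluorescence and divide by dose and particle brightness. Within the linear range, the coated value divided by the bare value defines r.

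The matching dose should be near the bare dose divided by r. We will confirm it by interpolation and require acceptable viability and wash background. A low plateau will prompt a change to bare or layered particles.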